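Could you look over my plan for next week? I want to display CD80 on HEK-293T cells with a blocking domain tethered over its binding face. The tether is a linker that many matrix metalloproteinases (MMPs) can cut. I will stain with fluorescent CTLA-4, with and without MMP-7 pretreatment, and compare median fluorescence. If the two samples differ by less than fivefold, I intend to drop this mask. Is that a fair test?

Your untreated signal comes from imperfect masking plus cutting by HEK-293T's own MMPs, which can activate such a protein almost completely. You could therefore drop a good mask. Labs' results differ, so stain undigested cells beside unmasked CD80 and a version with an equally long 3C protease linker. If your construct stays dim until digested, proceed. If the 3C version is bright too, redesign the mask. If only yours is bright, titrate the inhibitor marimastat, washing it out before digestion. Should too much signal persist, express and stain in cells lacking MMP-2, -11, -15, -16 and -17.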